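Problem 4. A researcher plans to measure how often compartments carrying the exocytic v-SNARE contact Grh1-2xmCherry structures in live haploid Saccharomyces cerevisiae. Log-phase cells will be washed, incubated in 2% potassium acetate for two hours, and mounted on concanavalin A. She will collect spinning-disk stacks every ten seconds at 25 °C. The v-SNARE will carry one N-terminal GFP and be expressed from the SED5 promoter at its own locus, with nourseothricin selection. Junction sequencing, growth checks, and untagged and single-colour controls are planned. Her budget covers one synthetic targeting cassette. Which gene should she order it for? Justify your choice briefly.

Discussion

Budding yeast has two exocytic v-SNAREs, the paralogues Snc1 and Snc2, so the task is to choose between them. Both travel on secretory vesicles to the plasma membrane and recycle through endosomal and late Golgi compartments. Either supports growth without the other. GFP-Snc1 is the more familiar marker, but it is commonly expressed from a strong promoter, and that familiarity says little about a single copy driven by the modest SED5 promoter.

First consider the tag. Both proteins are anchored by their C-terminal tails, so an N-terminal GFP faces the cytosol and escapes quenching inside acidic compartments. Acetate starvation may lower cytosolic pH, but that would affect both fusions alike. Next consider gene structure. SNC1 contains an intron and SNC2 does not, although insertion at the start codon leaves the splice sites intact, making this at most a slight advantage for SNC2.

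The more important issue is which pool the label represents and whether it remains visible. Snc2 is normally the more abundant paralogue, so it is the more natural representative of the cell's exocytic v-SNARE. After two hours in acetate, little new protein will be made, and repeated stacks will bleach a limited supply of single GFPs. Dim compartments would then be missed and contacts undercounted. Replacing the promoter removes native transcriptional differences, so greater brightness cannot be assumed for Snc2, but each gene retains its own coding sequence and downstream untranslated region, and nothing stated favours the minor paralogue.

Finally, changing the promoter of the major paralogue could reduce total v-SNARE supply. Untouched SNC1 provides a backup, however, and the planned growth checks would expose a serious secretion defect, so this does not overturn the choice.

She should order the cassette for SNC2, with the nourseothricin marker followed by the SED5 promoter and GFP fused in frame at the start of the coding sequence. This is very likely a suitable reporter, although its advantage over SNC1 is only moderately certain.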